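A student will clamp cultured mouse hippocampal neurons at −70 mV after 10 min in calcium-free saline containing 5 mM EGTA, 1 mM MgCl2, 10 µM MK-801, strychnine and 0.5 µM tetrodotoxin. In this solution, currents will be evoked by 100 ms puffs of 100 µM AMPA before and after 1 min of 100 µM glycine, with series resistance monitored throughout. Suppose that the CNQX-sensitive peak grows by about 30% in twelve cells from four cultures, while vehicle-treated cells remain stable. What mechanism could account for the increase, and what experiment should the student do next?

MK-801 blocks only open channels, so ten minutes without added agonist may leave some NMDA receptors unblocked. That matters little here. EGTA leaves essentially no calcium to enter, magnesium blocks most current at −70 mV, and glycine alone barely opens conventional NMDA receptors. Strychnine excludes classical glycine receptors, while stable vehicle responses and series resistance monitoring argue against drift.

The increase therefore indicates postsynaptic AMPA receptor potentiation without calcium influx, since puffed AMPA bypasses transmitter release. A plausible mechanism is non-ionotropic NMDA receptor signalling, in which glycine binding to GluN1 engages kinases such as ERK and increases AMPA receptor surface number or conductance.

The student should next test whether that binding site is required. Apply a selective glycine-site antagonist, such as L-689,560, throughout the recording, and interleave glycine-only, antagonist-only and combined treatments across cultures. Loss of potentiation would implicate the NMDA receptor glycine site, which GluN1 knockdown could confirm before ERK inhibition is tested. Persistent potentiation would point to another glycine target.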